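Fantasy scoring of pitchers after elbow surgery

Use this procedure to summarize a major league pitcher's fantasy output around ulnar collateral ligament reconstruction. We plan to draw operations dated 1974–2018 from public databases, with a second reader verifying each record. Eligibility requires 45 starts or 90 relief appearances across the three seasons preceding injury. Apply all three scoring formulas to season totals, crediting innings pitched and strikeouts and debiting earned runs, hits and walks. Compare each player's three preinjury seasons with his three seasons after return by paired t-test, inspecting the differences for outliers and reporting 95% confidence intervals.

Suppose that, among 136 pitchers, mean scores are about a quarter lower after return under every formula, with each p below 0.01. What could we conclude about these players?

Each pitcher serves as his own comparison, and a fall of a quarter with p below 0.01 is unlikely to be sampling noise, provided the outlier check shows that a few collapses are not driving it. The three formulas share their inputs, so their agreement shows that the choice of weights matters little, although it does not amount to three independent confirmations.

Season totals grow with playing time, so could the fall simply mean fewer games? It could, in large part. A pitcher who throws 135 innings instead of 180 at the same quality loses a quarter of his points. That would undermine a claim that he pitches worse per inning, but the quantity being summarized here is fantasy output. An inning he does not pitch earns his fantasy owner nothing, so lost playing time is a real part of the loss, and season totals are the right measure.

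The conclusion describes established pitchers who returned to the majors, and it compares two periods of their careers without separating the operation from the injury, aging or an ordinary retreat from peak years.

We could conclude that these 136 pitchers produced, on average, about a quarter fewer fantasy points per season in the three seasons after return than in the three before injury, whichever formula is used. Report that decline with its 95% confidence interval for each formula.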